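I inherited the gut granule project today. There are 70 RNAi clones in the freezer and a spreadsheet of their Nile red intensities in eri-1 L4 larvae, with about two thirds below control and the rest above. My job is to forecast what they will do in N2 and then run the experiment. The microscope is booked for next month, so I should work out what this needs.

I should forecast many weaker effects plus a separate handful of reversals, some possibly large. My first instinct was to multiply the spreadsheet by a shrinkage factor, but then only effects near zero could cross over. The eri-1 worms may differ in more than effect size. Their RNAi reaches neurons, where a gene could work against its role elsewhere, and nearly eliminating a protein could do the opposite of trimming it.

I will allow for roughly one reversal in twenty, perhaps more. That figure has little evidence behind it and both mechanisms are untested, so my own plates must decide. I won't exempt gut-specific genes.

First, I need fresh eri-1 measurements alongside N2, all at L4, since comparing against the old spreadsheet would confuse strain with batch. Tests will be two-sided, and no clone gets dropped for going the wrong way. I will add pgp-2 and glo-3 RNAi, which should reduce staining in both strains.

Next, I will calculate log2(clone signal / empty-vector signal), using each strain's own baseline. N2 goes on the vertical axis and eri-1 on the horizontal, with the diagonal and both zero lines drawn. A pleasing correlation won't tell me whether a few points have crossed over.

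Each clone then gets a label: retained, weakened, unresolved or reversed. For reversed, I want the two confidence intervals on opposite sides of zero, and the same answer in an independent run.

Then I need to ask why they flipped. I will look through the images for arrested, undersized or gut-damaged worms, which might take up dye abnormally. After that, I will titrate the RNAi bacteria with empty-vector bacteria in eri-1. If a low dose gives the N2 direction, depth is my leading explanation. Failing that, I will compare intestinal with neuronal knockdown, remembering that the eri-1 mutation itself might matter.

Finally, I won't call any of these a positive or negative regulator without a mutant or tissue-specific rescue.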